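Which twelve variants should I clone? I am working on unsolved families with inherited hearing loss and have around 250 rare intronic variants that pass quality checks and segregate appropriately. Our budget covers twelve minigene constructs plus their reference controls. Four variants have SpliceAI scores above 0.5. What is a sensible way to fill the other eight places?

Most people would drop the threshold to 0.2 and take the next eight. That finds some real defects, but variants that destroy a branchpoint may get middling scores or a flat zero. You need to look for them by position.

Go back to all 250 and intersect them with combined experimental and predicted branchpoint maps, covering 3–100 nucleotides before each acceptor. Retain substitutions or deletions affecting the branchpoint, −1 or −2, minding the gene's strand. If you use BPHunter for this, require 3 or more out of 10. Lead with complete motif losses and hits at the branchpoint or −2, especially where the intron has just one branchpoint. Poor conservation is no reason to reject anything.

Then make another list of variants that create an acceptor dinucleotide, however weak, between the branchpoint and the normal acceptor.

Give both lists constructs according to family evidence and clinical fit, without letting SpliceAI reorder them. Expect plenty of negatives. The advantage over newer predictors is unknown, so try published positives of each kind through your pipeline before cloning.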